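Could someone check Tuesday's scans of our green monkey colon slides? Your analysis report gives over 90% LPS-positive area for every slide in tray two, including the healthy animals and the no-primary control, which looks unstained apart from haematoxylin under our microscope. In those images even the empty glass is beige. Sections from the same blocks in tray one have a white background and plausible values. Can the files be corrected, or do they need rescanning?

I would rescan tray two, and please disregard its current values. Beige empty glass points to a faulty white reference during scanning, which the analysis then reads as brown DAB almost everywhere. Your clean no-primary control and the tray one results indicate that the slides should not need restaining.

The quickest confirmation is to compare empty glass in the original images from both trays. Red, green and blue values should be high and nearly equal, and I would expect blue to be low in tray two. If the originals are white and only the exports are beige, exporting again with the right colour settings and reanalysing should be enough.

Otherwise, the files can often be rescued if the tint is even, by setting each slide's background from its own empty glass before colour deconvolution. That is a reasonable fallback if the slides are unavailable, but less reliable for faint staining. Simply raising the threshold could discard real LPS signal.

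Please send us the report number and return tray two, plus two slides from tray one, for rescanning after a fresh white calibration. With identical analysis settings, the no-primary control should read close to zero and the tray one slides should reproduce their earlier values.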